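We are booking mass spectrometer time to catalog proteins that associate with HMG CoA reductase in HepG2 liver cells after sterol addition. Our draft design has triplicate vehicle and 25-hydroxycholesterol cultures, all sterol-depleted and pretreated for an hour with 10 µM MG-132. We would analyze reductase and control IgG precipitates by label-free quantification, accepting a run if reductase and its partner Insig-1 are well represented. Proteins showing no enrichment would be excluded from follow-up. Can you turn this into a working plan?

The most valuable change is to add sterol-treated cultures that never see MG-132. In SV-589 human fibroblasts treated with sterols, that proteasome inhibitor lessens the amount of the partner UBIAD1 precipitating with reductase, while protecting reductase and enhancing Insig-1 recovery. If this carries over to HepG2, your runs could meet both acceptance criteria while a real partner slips under the enrichment threshold. A mass spectrometer can only measure what the beads deliver.

1. Seed equal cell numbers for your existing groups and the new triplicate. Deplete them identically, and give the new group the inhibitor's solvent alone.
2. Stimulate and harvest the groups together. Start with 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C, which works in the fibroblasts. You need time for binding with some reductase still left. Avoid adding geranylgeraniol, a lipid that inhibits UBIAD1 binding in those cells.
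3. Lyse at 4°C for 30 minutes in PBS with 1% digitonin, 5 mM each of EDTA and EGTA, and protease inhibitors. Clarify for 10 minutes at 20,000×g and 4°C.
4. Keep input aliquots, and perform reductase and IgG precipitations for every group.
5. Blot a little of each input and precipitate for reductase and UBIAD1 before using instrument time. If the new group has too little reductase to assess, more cells are the first thing to try.
6. Analyze equal cell equivalents, and compare each protein's intensity above its IgG background. Do not scale to reductase, because its preservation alone would make an unchanged partner look depleted.

Then decide protein by protein. If recovery is steady or better with MG-132, keep the drug for that partner. If a candidate is missing from both sterol groups despite ample reductase, record it as undetected in both. If recovery is consistently worse with MG-132, follow that partner up without it, and retest anything previously excluded using only treated cultures.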